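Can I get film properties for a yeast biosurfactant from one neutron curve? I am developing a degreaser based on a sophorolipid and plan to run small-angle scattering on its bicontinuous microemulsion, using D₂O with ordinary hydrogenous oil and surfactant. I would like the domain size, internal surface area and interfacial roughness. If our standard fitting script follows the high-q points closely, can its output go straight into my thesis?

Not as true film properties. In di-rhamnolipid microemulsions with isopropyl myristate and alkanediols, even good Porod fits give unusually low roughness t and high area S/V for the domain size. Whether sophorolipids do likewise isn't established, but yours also has a bulky hydrogenous sugar head, so don't assume it is exempt. Compare your S/V with the rough estimate 14φ(1−φ)/d, where φ is the oil fraction of oil plus water and d the Teubner–Strey period. Call t and S/V apparent, omit them if a shoulder spans the tail, and argue from the peak's period and correlation length.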